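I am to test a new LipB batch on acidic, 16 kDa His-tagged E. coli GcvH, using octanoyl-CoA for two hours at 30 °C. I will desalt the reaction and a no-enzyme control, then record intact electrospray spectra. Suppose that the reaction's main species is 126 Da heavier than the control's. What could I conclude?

Salt spoiling the spectra is the obvious worry, but both samples will be desalted.

I would be identifying a tiny addition to a small acidic protein by apparent size, which can mislead when size is inferred from migration. On 12% SDS gels, octanoyl-GcvH runs below apo-GcvH despite being heavier, for reasons that are unproven. Whatever the mechanism, that anomaly needs the protein to travel through a gel. Here there is none, because the spectrometer measures mass-to-charge ratio directly.

So heavier means heavier, and 126 Da matches one octanoyl group. I will deconvolute both spectra as usual, check the control against the calculated apo mass and, if the difference is as supposed, record that this batch octanoylates GcvH.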